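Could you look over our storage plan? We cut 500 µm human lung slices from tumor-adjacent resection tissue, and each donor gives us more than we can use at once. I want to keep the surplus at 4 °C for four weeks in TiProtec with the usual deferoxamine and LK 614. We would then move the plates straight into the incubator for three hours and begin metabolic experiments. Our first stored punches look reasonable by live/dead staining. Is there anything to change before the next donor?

What stands out is four weeks with two iron chelators, followed by rewarming in the same liquid. Leave out both deferoxamine and LK 614. They make little metabolic difference through day 14, but can leave activity about twofold lower at three weeks and fivefold lower at four. Your stain reports membrane integrity, so it can look equally good either way.

The evidence is limited, so confirm the choice on your next donor.

1. Rest slices overnight in culture medium and measure baseline Alamar Blue activity.
2. Randomize 4 mm punches from the same slice between TiProtec with and without chelators.
3. Refrigerate them for 28 days in 500 µL containing 1% penicillin/streptomycin, without changes.
4. Rewarm in that solution for three hours at 37 °C, then assay triplicates for two hours in warm, phenol-red-free DMEM/F-12.
5. Compare retained activity, calculated as 100 × (stored signal − blank) / (baseline signal − blank).

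Even without chelators, expect to lose about half the activity. Move essential experiments into the first two weeks if you can.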